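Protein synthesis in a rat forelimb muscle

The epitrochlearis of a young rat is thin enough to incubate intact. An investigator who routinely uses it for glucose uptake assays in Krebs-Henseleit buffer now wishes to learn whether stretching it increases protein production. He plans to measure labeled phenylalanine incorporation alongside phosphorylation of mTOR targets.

An isolated muscle can switch on mTOR without measurably making more protein. Stretched mouse extensor digitorum longus can behave this way in Krebs-Henseleit buffer, despite added glucose and 1× MEM amino acids, whereas high-glucose DMEM supports both responses. Begin, therefore, with DMEM containing 25 mM glucose, and use it for both assays. This guidance rests on limited mouse evidence, so validate it in rat tissue by comparing incorporation in a few stretched and resting muscles. Should only phosphorylation increase, investigate the bath before declaring stretch ineffective.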